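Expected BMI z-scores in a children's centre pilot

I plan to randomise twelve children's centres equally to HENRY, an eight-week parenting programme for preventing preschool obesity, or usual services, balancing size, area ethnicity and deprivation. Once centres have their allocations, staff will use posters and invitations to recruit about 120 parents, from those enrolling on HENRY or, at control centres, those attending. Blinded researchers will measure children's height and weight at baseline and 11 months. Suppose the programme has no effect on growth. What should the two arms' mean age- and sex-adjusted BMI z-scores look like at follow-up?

Randomisation makes the two sets of centres comparable on average, but the children you measure are chosen afterwards, by staff and parents who know the allocation. Could that produce a difference in weight? It would require the reasons for joining to differ between arms and to be related to children's BMI, and both are likely here. Intervention parents must sign up for an eight-week healthy lifestyle course, whereas control parents need only attend the centre. Parents worried about their child's eating or weight have more reason to enrol, and staff may approach families they think would benefit. Health-conscious families might also volunteer, pushing the other way, but there is no reason for these influences to cancel.

The selection need not be strong to matter. With a z-score standard deviation near 1, shifting a fifth of the sample towards children who are one unit heavier raises the mean by roughly 0.2, as much as a prevention programme might hope to achieve. Because BMI tracks over time, much of that gap would remain at 11 months. Balancing centres and blinding the measurers cannot remove it.

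Adjusting for baseline BMI will help, although selected families may also have different growth trajectories. Simple change scores can mislead too, since children recruited for being heavy tend to regress towards the mean, mimicking a benefit. The better design is to recruit and measure parents willing to take the course at all twelve centres before revealing allocations, then follow them regardless of attendance.

As planned, you should not expect the means to match, even with no programme effect. The HENRY arm is more likely to be heavier at both baseline and follow-up, though the direction is uncertain, and chance alone adds a standard error of roughly 0.2 to the difference.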